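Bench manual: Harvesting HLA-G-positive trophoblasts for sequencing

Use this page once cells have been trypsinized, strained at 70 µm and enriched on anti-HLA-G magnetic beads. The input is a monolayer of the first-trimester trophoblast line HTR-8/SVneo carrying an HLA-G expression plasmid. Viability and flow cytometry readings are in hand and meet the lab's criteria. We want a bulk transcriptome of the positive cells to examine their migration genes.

The usual choice is to wash and lyse the whole bound fraction, and here that is correct. Extra care is needed with digested first-trimester villi, whose surface releases multinucleated syncytiotrophoblast fragments. These stain weakly for HLA-G and persist through straining, Percoll and beads, so villous eluates need microscopy and separation by size before lysis. This culture contains no villous syncytium to break apart, so proceed normally.

1. Elute into about 1 mL cold buffer and hold on ice to slow changes in expression.
2. Count the cells so that the input suits the extraction kit.
3. Centrifuge the entire eluate at 300 × g for 5 minutes at 4°C to collect the cells gently.
4. Rinse with 1 mL cold PBS and centrifuge again to clear the selection buffer.
5. Remove the liquid and add lysis buffer at once, since delay allows RNA to degrade.
6. Extract the RNA and check its concentration and integrity, because both affect library quality. Then submit it for sequencing.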